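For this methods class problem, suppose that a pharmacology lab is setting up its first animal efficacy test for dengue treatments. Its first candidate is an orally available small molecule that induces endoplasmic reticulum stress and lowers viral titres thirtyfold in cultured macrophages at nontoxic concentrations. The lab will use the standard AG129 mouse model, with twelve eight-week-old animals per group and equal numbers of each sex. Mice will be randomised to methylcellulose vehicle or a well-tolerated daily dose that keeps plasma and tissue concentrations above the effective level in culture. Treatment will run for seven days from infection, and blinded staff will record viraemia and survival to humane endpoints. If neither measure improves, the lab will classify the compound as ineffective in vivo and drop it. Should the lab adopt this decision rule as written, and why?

My first instinct is to accept the rule, because the usual causes of a false negative look well covered. Exposure exceeds the effective level in plasma and tissue, treatment starts at infection and spans the usual viraemic period, and allocation and scoring are protected from bias. Twelve mice per group could miss a modest survival benefit, but should reveal anything approaching a thirtyfold fall in viraemia.

Could the culture result just reflect dying cells? The concentrations were nontoxic, so that seems unlikely. Could drug toxicity hide a benefit? The dose is well tolerated, and viraemia provides a separate readout. Methylcellulose is essentially unabsorbed, and the controls receive it too.

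That leaves me with the mouse itself. AG129 animals support dengue because they lack receptors for both type I and type II interferons. That matters little for a drug acting directly on a viral enzyme, but this compound acts on the host. Endoplasmic reticulum stress can amplify interferon beta production in macrophages, so some or all of the fall in titre might depend on secreted interferon switching on antiviral genes. In AG129 mice, that route would be closed however good the exposure was.

I don't know that the compound works this way. It could instead suppress translation or disrupt the membranes on which dengue replicates, and either effect could survive in these mice. But nothing stated separates those possibilities, so a negative result could mean either a useless drug or a model unable to respond to it.

I would therefore not adopt the rule as written. I would first repeat the titre experiment in macrophages with and without blockade of both interferon receptors, confirming that the blockade works. If activity persists, the AG129 study and its rule are reasonable. If it largely disappears, efficacy should be judged in a model with intact interferon signalling. I am confident that the rule needs this condition, though unsure which result the check will give.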